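When does "it has not happened" justify "it cannot happen"? The compound Yoda1 dehydrates red blood cells within minutes in calcium-rich saline, but needs hours in culture medium, probably because calcium is scarcer there. Anyone sampling the medium on the saline timetable would judge it ineffective.

Similarly, some rats working for nicotine show no early preference for the lever that delivers it. They develop one later, possibly because each dose then costs more presses. An early assessment lists them as failures. In both cases, a deadline suited to quick responders turns lateness into apparent inability.

**Worked case**

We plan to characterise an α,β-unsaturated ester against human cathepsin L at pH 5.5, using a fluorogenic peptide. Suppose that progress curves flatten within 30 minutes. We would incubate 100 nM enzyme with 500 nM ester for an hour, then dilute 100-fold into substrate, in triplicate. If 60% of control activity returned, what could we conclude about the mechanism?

Here a permanent change is being judged once, at a time justified by a quicker event. Whatever is still on its way to that change will be counted with things that never undergo it.

The hour corresponds to the early blood sample or the first assessment of the rats, and irreversible attachment to the late response. Progress curves register all inhibited enzyme, including any that can still release its inhibitor. Such esters probably form a tight, dissociable complex well before they bond, so the result could make a slow inactivator look reversible.

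The mechanism would therefore remain undetermined. A mild Michael acceptor can suppress cathepsin L in half an hour yet need hours to become irreversible. Repeat the dilution after both 1 and 12 hours, including known reversible and irreversible inhibitors. Divide each final rate by that of an equally aged vehicle control, since the enzyme alone can lose about 40% of its activity overnight. If recovery stays substantial and stable, report reversible inhibition over that period. If it falls towards zero, provisionally report slow irreversible inactivation.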